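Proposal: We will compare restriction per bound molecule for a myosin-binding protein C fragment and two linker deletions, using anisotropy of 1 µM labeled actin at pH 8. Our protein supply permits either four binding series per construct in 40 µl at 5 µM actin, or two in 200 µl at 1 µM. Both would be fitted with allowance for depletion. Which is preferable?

Review: The first design buys precision at the cost of applying constants beyond the conditions that produced them. When such constants are merely apparent, this can introduce a bias that repetition never reveals.

Here, a deletion might reach only half the occupancy on 1 µM actin that its 5 µM curve implies, while the parent follows its curve. Such selective failure is possible in this family, though its frequency and cause are unknown. You would then blame the missing linker for weakening each molecule when fewer molecules were attached.

Choose the second design, because per-molecule comparisons need each construct's occupancy measured under the functional conditions, even with depletion corrected. The larger volume gives the same actin per pellet. Match the label, any phalloidin, buffer and temperature, and cover the whole anisotropy titration for all three constructs.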